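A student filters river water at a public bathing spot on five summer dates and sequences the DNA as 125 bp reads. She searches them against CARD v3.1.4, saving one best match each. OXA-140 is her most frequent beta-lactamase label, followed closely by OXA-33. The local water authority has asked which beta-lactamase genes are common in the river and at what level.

**Which gene has she most likely found?**

She has probably found OXA-4, of the OXA-1 family. Aligning her two references against that family shows that both are shorter, identical stretches of OXA-4. She should merge them under that allele even if it received few hits. Listing both counts one gene twice, while choosing OXA-1 for its familiarity ignores the alignment.

**What would justify a firm allele name?**

Perfect read matches are insufficient, because many reads miss the positions that separate alleles. She should assemble each sample and compare the complete predicted gene with full-length references, inspecting reference coverage and runner-up matches. Mapping reads back should show even depth and agreement at the distinguishing nucleotides. Without that evidence, she should say "most likely OXA-4."

**How should she express its level?**

Either label alone would understate it. She should count each read once against the entire 831 bp gene and calculate (gene reads / 831) / (16S reads / 16S length). Her report should give these copies per 16S gene with the family, allele, and merged labels.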